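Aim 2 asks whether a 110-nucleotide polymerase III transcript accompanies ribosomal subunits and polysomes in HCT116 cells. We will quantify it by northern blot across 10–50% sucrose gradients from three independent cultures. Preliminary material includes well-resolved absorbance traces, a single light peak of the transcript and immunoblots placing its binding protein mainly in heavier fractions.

We will titrate formaldehyde upward on transcript retention, anticipating about 2%, because native or lightly fixed complexes can dissociate during processing. Cells will receive 0, 0.5, 1, 2 or 3% for 10 minutes at room temperature, followed by glycine quenching and sonication in lysis buffer, which fixed polysomes survive. Retention is defined as signal at 40S and heavier divided by total signal. We will select its plateau or, failing that, the highest dose permitting efficient lysis. Peak broadening alone will not disqualify a dose. Results will be reported as comigration.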